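A hurried reader would conclude that a horse virus's Rev protein must self-associate to export any of its RNAs, since the L95D mutation blocks both association and export. But L95D also disrupts Rev's localization to the nucleus. Send the mutant back there and short transcripts are exported again, although association remains defective.

A similar mistake awaits anyone who mutates a membrane protease's catalytic aspartates and sees a partner protein dwindle. Cleavage seems responsible, yet those residues can also grip and shelter the intact partner. In both cases, one edit has two consequences and only one is counted. We ask users to keep this in mind with requests like the following.

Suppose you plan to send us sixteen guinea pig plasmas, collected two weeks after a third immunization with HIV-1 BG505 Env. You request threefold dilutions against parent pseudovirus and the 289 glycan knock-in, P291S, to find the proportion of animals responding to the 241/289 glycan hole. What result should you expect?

This request also treats a single edit as selective, although functions built from adjoining parts can be lost together. Hole recognition is the intended target, like self-association or cleavage. The uncounted loss is recognition of neighboring C3/V4, which P291S also blocks. Expect titres to fall for either response, making your proportion too high if C3/V4 responders are present. The evidence is too limited to predict by how much.

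Since even complete P291S escape cannot identify the epitope, order separate 241, 289 and 465 knock-ins with our C3/V4 mutants and control antibodies. We flag ID50 values below 50% of parent. Loss at 241 with C3/V4 mutants largely unaffected supports the hole, subject to excluding fusion-peptide antibodies. Loss at 357–360 or 396 means only "C3-region". Additional dependence on glycans 339/392, with 241 unaffected, supports C3/V4. Additional T465N loss, with both other knock-ins tolerated, supports C3/465, though T465N is unproven as a discriminator. We report an isolated 289 effect as "P291S-sensitive, epitope unresolved".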